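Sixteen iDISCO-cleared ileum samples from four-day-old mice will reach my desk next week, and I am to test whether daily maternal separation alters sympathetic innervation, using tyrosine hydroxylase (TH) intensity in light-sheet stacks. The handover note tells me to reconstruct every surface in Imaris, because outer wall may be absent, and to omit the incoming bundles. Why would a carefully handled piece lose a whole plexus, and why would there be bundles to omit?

I can explain the anatomy, but how the damage arises is unknown, as is its frequency. These pieces can lack part of the outer wall while looking fine by eye and almost fine in micrographs. The myenteric plexus is sandwiched between longitudinal and circular muscle, so when that coat goes, it goes too. With no step identified as the culprit, I can't count on gentle handling to protect me.

The bundles are simply how sympathetic axons travel through the mesentery to reach both plexuses, and they light up strongly.

What I'm relying on is the appearance of stacks and reconstructions, without measured effects on TH. Including bundles may inflate my reading. A gap may reduce it, though subtracting dim muscle could leave intensity per volume level or higher. Trimming gives me comparable anatomy in any of those cases.

So I'll generate all sixteen surfaces from autofluorescence, rotate each, and mark off any exposed submucosal plexus. From the regions where both plexuses are complete, I'll remove bundles, mucosa and contents, then record TH per volume of the wall that's left.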